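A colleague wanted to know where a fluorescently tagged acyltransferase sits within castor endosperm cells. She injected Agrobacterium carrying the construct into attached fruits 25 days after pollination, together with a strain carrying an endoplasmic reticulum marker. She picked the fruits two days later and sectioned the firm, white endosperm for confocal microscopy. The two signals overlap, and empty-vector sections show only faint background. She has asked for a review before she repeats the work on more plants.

Most people would simply repeat the experiment on the same schedule, and that is the right choice here.

The one detail worth a second look is the age of the seeds. Castor injected 20 to 30 days after pollination nearly always aborts over the following three weeks. That ruins experiments in which fruits must stay on the plant while their oil composition changes. Such work calls for injection at about 40 days, with enough extra fruits to cover the loss of half or slightly more.

Her fruits, however, came off the plant after two days, with sound tissue that was already expressing the protein. Her question is answered at that point, so it does not matter whether the seeds would have lasted another eighteen days. She has no reason to move to older fruits.

She should keep the 25-day injection and the two-day harvest, include the marker and empty-vector controls again, and image all sections with the same settings. The overlap can be read in the usual way, as support for localization to the endoplasmic reticulum.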